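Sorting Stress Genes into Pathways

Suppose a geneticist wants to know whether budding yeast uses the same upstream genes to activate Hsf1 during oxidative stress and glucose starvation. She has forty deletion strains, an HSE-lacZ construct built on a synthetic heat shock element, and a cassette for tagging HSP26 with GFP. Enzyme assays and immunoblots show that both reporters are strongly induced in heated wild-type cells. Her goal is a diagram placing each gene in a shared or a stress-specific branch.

Qualify both reporters against each stress in wild type before scoring any deletion. Despite their strong heat responses, HSE-lacZ may miss starvation and Hsp26-GFP may miss peroxide, so requiring agreement could erase both branches from the diagram. Vary dose and time in exponential cultures, and calculate fold induction as treated signal divided by matched mock signal. For each stress, score the deletions with whichever reporter responds reproducibly, after checking that mutating its heat shock elements removes the response. Findings differ among laboratories, so establish these pairings in your own strain.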